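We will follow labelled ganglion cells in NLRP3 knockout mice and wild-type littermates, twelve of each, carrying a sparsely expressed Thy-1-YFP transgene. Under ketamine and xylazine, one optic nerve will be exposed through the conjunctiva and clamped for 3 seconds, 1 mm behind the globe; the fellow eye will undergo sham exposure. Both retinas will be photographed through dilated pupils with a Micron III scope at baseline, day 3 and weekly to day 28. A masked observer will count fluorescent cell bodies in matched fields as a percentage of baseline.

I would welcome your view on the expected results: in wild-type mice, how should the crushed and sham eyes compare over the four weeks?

We are scoring visibility, so let's ask what could hide a living cell. The excitation light can bleach YFP, but sessions are brief and days apart, and cells keep making the protein. We would need cumulative dimming below detection, which is unlikely for these bright somata and would show in the sham eye. Conjunctival exposure alone should not switch the label off. Crush can reduce Thy-1 expression before death, but existing YFP lingers, so this should shift the apparent timing without creating the large, lasting loss.

Next, ketamine and xylazine suppress blinking and can cloud the lens, while dilating drops and a drying cornea add optical variability. These changes are usually reversible and blur whole fields, so warmth, lubrication and prompt imaging should control them.

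We should therefore see a clear separation. Sham eyes should stay near baseline, roughly 90–100%, throughout. Crushed eyes should show little loss at day 3, then fall steeply to roughly 40–65% at day 7 and 20–35% at day 14, flattening towards 10–25% by day 28. The exact figures depend on clamp force and the subtypes labelled, but the decline will mainly reflect real ganglion cell death.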